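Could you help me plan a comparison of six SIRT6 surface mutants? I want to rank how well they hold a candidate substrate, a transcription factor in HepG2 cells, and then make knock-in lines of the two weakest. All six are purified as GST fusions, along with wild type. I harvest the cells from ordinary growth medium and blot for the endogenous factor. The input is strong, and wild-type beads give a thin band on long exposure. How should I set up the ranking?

First get a wild-type signal strong enough that you could measure its loss. The step most likely to help comes before harvest. Enzymes often hold substrate more tightly than product, and the cells' own sirtuins may already have deacylated your factor. It would still blot well in the input, but you would be choosing knock-ins from differences near background. Harsher extraction or inhibitor added at lysis cannot put the acyl group back.

1. Give living cells 10 mM nicotinamide for 24 hours, and give matched dishes vehicle. Adjust this starting exposure according to viability and the factor's abundance and acylation.
2. Lyse for 30 minutes on ice in 10 mM Tris-HCl pH 7.4, 150 mM NaCl, 1% NP-40, 10 mM NaF, 10 mM sodium pyrophosphate, 1 mM PMSF and protease inhibitors. Clear at 14,000 × g for 10 minutes. Extract nuclei only if the factor stays in the pellet.
3. Rotate about 500 µg of each lysate with 30 µg immobilized wild-type bait overnight at 4°C, with GST-only resin alongside. Add no NAD⁺, which would permit turnover. Wash five times in lysis buffer.
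4. Divide each bound signal by its own input, since treatment can alter expression.
5. Immunoprecipitate the factor from parallel samples lysed with 10 mM nicotinamide and 1 µM trichostatin A. Probe for several acyl groups, including acetyl and propionyl, because one antibody could miss the change.
6. If treatment brings capture well above background, test all seven baits on aliquots of one treated lysate. Subtract the GST-only signal, express each mutant relative to wild type, and repeat with independent cultures before choosing.

Support for pretreatment is qualitative and limited to one enzyme and substrate pair, so let your wild-type pilot decide whether to adopt it. Nicotinamide also inhibits sirtuins broadly. You will need a direct deacylation assay before describing the factor as a SIRT6 substrate.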